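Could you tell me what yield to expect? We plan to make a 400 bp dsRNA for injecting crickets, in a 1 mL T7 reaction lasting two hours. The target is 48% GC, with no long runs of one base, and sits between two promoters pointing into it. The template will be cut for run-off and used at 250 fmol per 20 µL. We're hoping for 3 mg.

A difficult sequence is the usual fear, but your base composition gives no reason for it.

I'd look instead at the direction of travel. When two copying enzymes must cross the same region from opposite sides, each can obstruct the other, and output suffers. That is probably what happens to the polymerases launched from your two promoters. Expect somewhat under 1 mg, so an injection schedule built on 3 mg would run out of material about a quarter of the way through.

You can expect about three- to sevenfold more in vitro by pointing the promoters away from each other and giving each its own copy of the target. Separate them by about 225 bp, and keep the sense sequence on the top strand in both copies. Run-off from that template should give around 3 mg.

Better still, put three tandem terminators beyond each copy and cut only in the backbone. Digest with DNase and RNase T1 before purification, because the terminators leave ragged single-stranded tails. Once trimmed, the product shows fewer apparent multimers than run-off RNA, and you can plan on 3–4 mg, subject to a 20 µL pilot.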